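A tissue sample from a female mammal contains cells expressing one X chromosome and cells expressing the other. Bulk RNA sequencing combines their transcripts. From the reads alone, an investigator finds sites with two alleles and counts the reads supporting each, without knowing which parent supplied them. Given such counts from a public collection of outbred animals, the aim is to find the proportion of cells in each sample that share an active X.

Let a fraction p of cells use the more common X. A fully inactivated heterozygous site then has an expected reference fraction r of p or 1 − p. Folding gives x = max(r, 1 − r), and roughly normal noise gives the density Normal(x; μ, σ) + Normal(x; 1 − μ, σ). Maximizing the likelihood over at least ten bias-filtered SNPs, with μ between 0.5 and 1, estimates p, provided nothing else unbalances the alleles.

Now suppose a fraction m of a site's transcripts comes from a homozygous second animal. With no skew at all, the major-allele fraction becomes (1 − m)/2 + m = (1 + m)/2. Such sites occur along the whole chromosome and can favor either allele, so precision, uniformity and reference-bias filtering do not establish skew.

Mixing is only a plausible explanation for imbalanced public samples, but any global cause also affects autosomes, whereas X-inactivation does not. Therefore, apply identical calling, filtering and fitting to each sample's two autosomes nearest the X in size. Balanced ones typically give 0.50 to 0.60, which you should confirm in your data. Reject the sample if either reaches 0.60. Otherwise, take the X's μ as approximately p.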